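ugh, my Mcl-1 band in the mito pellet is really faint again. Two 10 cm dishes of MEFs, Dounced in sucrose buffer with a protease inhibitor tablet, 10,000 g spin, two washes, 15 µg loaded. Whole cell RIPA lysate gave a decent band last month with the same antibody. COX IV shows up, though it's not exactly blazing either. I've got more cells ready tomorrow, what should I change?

You're probably losing Mcl-1 during the prep, on top of a modest mitochondrial yield. It turns over quickly, and standard inhibitor tablets don't block the proteasome well.

Tomorrow, add 10 to 20 µM MG132 to the harvest PBS and all buffers, alongside the tablet. Scrape on ice, wash the pellet only once, and heat it in SDS sample buffer straight away, aiming to finish within an hour. Avoid pretreating the live cells with MG132, since that raises the level you're measuring.

The weak COX IV suggests poor breakage or enrichment, and MEFs resist Douncing in isotonic sucrose. Use four dishes if you can, swell the cells for ten minutes in cold hypotonic buffer, and use the tight pestle until about 80% take up trypan blue. Restore sucrose to 250 mM immediately. Spin at 700 g, rehomogenize that pellet and spin again, then pellet the pooled supernatants at 10,000 g for ten minutes. Resuspend in 30 to 50 µl and load 30 to 40 µg.

Run fresh whole cell lysate beside equal proportions of homogenate, debris, cytosol and mitochondria. Lots of COX IV in the debris means poor breakage, while Mcl-1 disappearing from all fractions means degradation. If the fresh lysate is faint too, try a fresh antibody dilution, check transfer with Ponceau, and use subconfluent, recently fed cells.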